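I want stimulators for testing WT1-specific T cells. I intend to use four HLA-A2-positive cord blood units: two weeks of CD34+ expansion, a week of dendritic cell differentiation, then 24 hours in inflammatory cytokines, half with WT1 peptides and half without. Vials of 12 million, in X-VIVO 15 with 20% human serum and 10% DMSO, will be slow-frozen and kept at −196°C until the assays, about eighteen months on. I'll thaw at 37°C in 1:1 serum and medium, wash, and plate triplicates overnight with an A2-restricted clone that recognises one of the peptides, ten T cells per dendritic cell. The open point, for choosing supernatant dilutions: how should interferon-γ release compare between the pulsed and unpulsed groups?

Let's ask what we borrow from the usual method with monocyte-derived dendritic cells. It relies on cells surviving freezing and retaining peptide-loaded HLA. Cord-derived cells have no particular handicap here. At −196°C, degradation and peptide dissociation effectively stop, so eighteen months adds little to the damage of freezing and thawing. Even losing half the cells would leave ample stimulators for a clone, which needs little costimulation.

We also rely on unpulsed cells lacking the antigen. CD34+ progenitors can express some WT1, so could our negative control stimulate? It would need to rival deliberate peptide loading, whereas normal expression is low and falls with differentiation. After three weeks, we expect little. A single clone is also unlikely to cross-react with donor alloantigens, and any such response would show in that donor's unpulsed wells.

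We should expect much more interferon-γ with pulsed cells, roughly tenfold or more, and unpulsed wells near background. The absolute amount depends on the clone and cell numbers, so we can start with unpulsed supernatants neat and at 1:2, and pulsed supernatants neat, at 1:10 and at 1:100.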